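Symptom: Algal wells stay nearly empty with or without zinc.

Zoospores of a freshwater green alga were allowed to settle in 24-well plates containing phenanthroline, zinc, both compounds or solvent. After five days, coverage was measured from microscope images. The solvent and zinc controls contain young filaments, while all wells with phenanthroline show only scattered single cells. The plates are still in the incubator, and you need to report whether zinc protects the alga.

Possible cause: Zinc may be keeping cells alive without permitting growth, which coverage cannot distinguish from death.

Action: Keep today's images. Replace the liquid in every well with 1 mL of medium lacking chelator and extra zinc, and check that the cells remain. Rephotograph about four days later with unchanged settings. For each date, subtract chelator-only coverage from combined-treatment coverage.

Interpretation: An advantage emerging after the change means that zinc preserved the capacity to recover. If both groups regrow equally, raise the chelator dose, and if neither does, lower it. Delayed protection is not assured in algae, so confirm it with fresh batches.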